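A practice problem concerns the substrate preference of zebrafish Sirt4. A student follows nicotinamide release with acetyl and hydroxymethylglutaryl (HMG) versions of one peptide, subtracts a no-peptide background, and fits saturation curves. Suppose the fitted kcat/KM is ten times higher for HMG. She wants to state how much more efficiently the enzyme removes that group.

**1. Can she claim a tenfold preference?**

She cannot yet. Nicotinamide departs before the acyl group comes off, and HMG peptide prompts Sirt4 to hydrolyze extra NAD⁺ while the lysine stays modified. Her background contains no peptide, so it misses this reaction. Acetyl peptide gives roughly one product per nicotinamide, which means that only the HMG side of her comparison is likely to be inflated.

**2. What should she measure?**

For each substrate, she should measure nicotinamide and peptide conversion over the same interval under identical conditions, using LC-MS with standards for both peptide forms. The coupling fraction is f = product formed / blank-corrected nicotinamide. Substrate lost should equal product gained. If f holds steady across times and concentrations, she multiplies each kcat/KM by its own f.

**3. What answer should she anticipate?**

With f near 0.4 for HMG and 1 for acetyl, the preference becomes 10 × 0.4 / 1, or about fourfold. The better substrate can thus be the more wasteful one. Support for 0.4 is slim, so she must check it with her fish enzyme and peptide.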